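Read hastily, a weak signal in a competitive vaccine assay means plenty of antigen. But the preservative thimerosal also weakens the signal, possibly by harming the antibody or plate coating. Against a standard without preservative, the vaccine can look too potent.

A negative parasite PCR on cat faeces can mislead too. Inhibitors pass through automated DNA extraction and delay amplification, although a preliminary solvent wash reduces the problem. Each test suffers from a passenger that clean controls lack.

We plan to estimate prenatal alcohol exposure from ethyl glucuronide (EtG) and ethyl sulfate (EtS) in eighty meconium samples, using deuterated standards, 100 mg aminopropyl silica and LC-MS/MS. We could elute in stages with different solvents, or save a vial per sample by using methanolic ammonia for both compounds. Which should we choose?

This choice decides how much of a messy specimen reaches the instrument, and such material can mask a target however well it is recovered.

| Case | Passenger | Likely error |
|---|---|---|
| Vaccine | Preservative | Potency overstated |
| Cat faeces | Inhibitors | Infections missed |
| Meconium | Impurities released by methanolic ammonia | Exposure missed |

The vaccine's error runs upward because its assay reads inversely. Ours would probably run downward. Matching the reference helps with vaccines, but calibration alone cannot uncover a buried peak.

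Choose stages, whose selectivity is a particular property of this system. Ammonia in acetonitrile frees EtS while EtG and impurities remain bound, so collect 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile first. Only afterwards does the method call for 1 mL of 1% formic acid in methanol, which removes impurities without EtG. Rinse with 1 mL methanol, dry, and collect EtG in 1 mL of 3% acid. Evaporate separately and calibrate in matrix.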